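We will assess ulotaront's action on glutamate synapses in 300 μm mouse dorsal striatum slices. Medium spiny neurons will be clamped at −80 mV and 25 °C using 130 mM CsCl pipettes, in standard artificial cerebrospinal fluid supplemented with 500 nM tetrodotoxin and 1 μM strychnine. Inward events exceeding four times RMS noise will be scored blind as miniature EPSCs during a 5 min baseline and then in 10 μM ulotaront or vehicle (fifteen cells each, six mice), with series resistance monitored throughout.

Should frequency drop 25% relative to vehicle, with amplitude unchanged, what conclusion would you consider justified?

The interpretation depends on which currents are inward under these conditions. With 130 mM CsCl in the pipette, chloride reverses near 0 mV, so at −80 mV both GABA-A and AMPA currents are inward, with similar driving forces. Tetrodotoxin leaves miniature release of both transmitters intact. Strychnine at 1 μM blocks glycine receptors but spares most GABA-A current, and no GABA-A antagonist is present.

This contamination is likely to be substantial. Medium spiny neurons receive abundant GABAergic input, and chloride-loaded miniature IPSCs readily exceed four times RMS noise. If they made up roughly a third to a half of events, a 50 to 75% fall in their frequency would produce the entire result without any glutamatergic change. Equally, unchanged IPSCs could dilute a larger fall in EPSCs. Blinding, vehicle and stable series resistance cannot distinguish these cases. Noise crossings are a lesser concern at this threshold, provided noise stays stable and event shapes are checked.

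The justified conclusion is only that ulotaront lowers the frequency of mixed miniature synaptic currents. Unchanged amplitude is compatible with a presynaptic action, but does not identify the transmitter, so reduced glutamate release cannot be claimed. The recordings should include picrotoxin (50 to 100 μM) or gabazine (about 10 μM), with NBQX applied at the end in some cells to confirm that the events disappear. Sorting existing events by their decay, which is slower for GABA-A currents, would offer only a provisional indication.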